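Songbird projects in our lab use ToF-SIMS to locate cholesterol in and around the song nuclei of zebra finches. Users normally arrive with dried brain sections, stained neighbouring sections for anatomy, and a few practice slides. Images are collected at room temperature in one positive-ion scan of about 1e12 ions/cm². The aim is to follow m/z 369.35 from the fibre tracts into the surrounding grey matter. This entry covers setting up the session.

A beam that breaks fewer molecules can still deliver fewer ions, because ejection and ionisation also set the signal. In dried brain, expect more m/z 369.35 from 40 keV C60 than from the softer 70 keV Ar/CO2 clusters.

1. Begin with water clusters. They enhance ionisation and reveal grey-matter cholesterol, which Ar/CO2 can almost miss. C60 does well there in some labs and poorly in others.
2. Calculate size as n = beam energy / (energy per mass × constituent mass). Using 70,000 eV, 0.20 eV/u and 18 u gives about 20,000. Avoid much larger clusters, because yields fall.
3. Try each beam on a practice slide at equal dose. Evidence for the ranking is limited, and finch tissue may behave differently.
4. Average counts / (dose × area) over five grey-matter patches and, separately, five tract patches, so bright tracts cannot hide weak detection elsewhere.
5. Recheck any dark grey matter with water, since cholesterol should be present throughout.
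6. Choose again if you change polarity, because rankings shift. For negative m/z 385.35, use water near 0.35 eV/u.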